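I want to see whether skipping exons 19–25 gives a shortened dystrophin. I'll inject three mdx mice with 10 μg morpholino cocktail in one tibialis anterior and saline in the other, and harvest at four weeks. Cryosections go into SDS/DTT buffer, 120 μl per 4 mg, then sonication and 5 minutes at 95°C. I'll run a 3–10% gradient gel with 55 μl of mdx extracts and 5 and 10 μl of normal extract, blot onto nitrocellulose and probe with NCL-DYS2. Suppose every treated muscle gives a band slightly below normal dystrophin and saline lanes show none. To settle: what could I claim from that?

NCL-DYS2 recognises the C-terminus, so a treatment-dependent band indicates translation beyond the mdx stop mutation in exon 23. Removing exons 19–25 preserves the frame and deletes roughly 380 residues, taking dystrophin from 427 to about 385 kDa. A slightly lower band fits that prediction.

Unequal loading could alter mobility, since treated lanes receive about 1.8 mg of tissue, five to eleven times the normal lanes. However, crowding is worst around myosin and actin, and dystrophin runs well behind both on this gradient. Some distortion is possible, making the exact shift unreliable, but it cannot create a band absent from equally loaded saline lanes. Moreover, skipping must remove the mutant exon to restore the protein, so a full-length product is not a realistic alternative. Adding normal extract to 55 μl of saline-treated extract would provide a load-matched size reference.

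The remaining limitation is that the gel cannot distinguish the intended deletion from similar in-frame products of the cocktail.

The justified claim is that treatment restored a shortened dystrophin containing the C-terminus in all three muscles, at a size consistent with skipping exons 19–25. Establishing the exact deletion requires RT-PCR and sequencing of the exon 18–26 junction, and the blot alone does not demonstrate function.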